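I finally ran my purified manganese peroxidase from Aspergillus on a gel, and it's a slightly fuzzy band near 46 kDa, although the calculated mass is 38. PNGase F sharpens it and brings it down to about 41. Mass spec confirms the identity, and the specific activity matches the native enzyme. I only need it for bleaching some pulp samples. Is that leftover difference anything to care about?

No, that difference is nothing to worry about. Mass spec confirms the identity and the specific activity matches the native enzyme, so go ahead with the bleaching.

The fuzzy band and the shift with PNGase F are typical of N-glycosylation. The remaining 3 kDa or so is probably O-linked sugar, which PNGase F leaves in place, together with the ordinary error of sizing on a gel. Native manganese peroxidase also runs at around 46 kDa. Use the enzyme as it is, with its sugars on.

For a first pulp trial, I'd start with these conditions:

- Use well-washed pulp at 1 to 2% consistency in 50 mM malonate at pH 4.5, with 0.1 to 0.5 mM manganese sulfate. Lactate also works as the Mn(III) chelator and is cheaper at larger scale.
- Try 10 and 50 U of enzyme per gram of dry pulp, at about 30 °C for 6 to 24 hours with gentle mixing. Adding 0.05% Tween 80 often improves delignification.
- Keep peroxide at or below about 0.1 mM, since excess inactivates the enzyme. Add it in small repeated doses, or generate it continuously with glucose and a little glucose oxidase for overnight runs.
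- Follow with an alkaline extraction or alkaline peroxide stage before measuring kappa number and brightness, because much of the benefit only appears then. An acid or chelator wash before a peroxide stage removes manganese that would otherwise decompose the bleach.

Carry a control without enzyme through every step. If the effect is small, assay the liquor after an hour or two, and slow the peroxide supply if the activity has gone.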